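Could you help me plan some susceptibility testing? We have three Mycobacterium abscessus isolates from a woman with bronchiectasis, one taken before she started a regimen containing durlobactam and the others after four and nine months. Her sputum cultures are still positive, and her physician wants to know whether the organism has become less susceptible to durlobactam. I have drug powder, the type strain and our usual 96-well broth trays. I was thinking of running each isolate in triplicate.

Use agar dilution for this comparison. Acquired durlobactam resistance, especially from loss of the penicillin-binding protein PonA1, can raise the agar MIC more than sixteenfold while the broth MIC doubles at most. That is within ordinary assay variation, so triplicate trays could still miss it.

1. Fill 48-well plates with Middlebrook 7H10 agar containing twofold durlobactam dilutions from 1 to at least 128 mg/L, plus drug-free wells.
2. Adjust all three isolates and the type strain to an OD600 of 0.05, and spot 15 µL per well in one run.
3. Incubate for five days at 37 °C, validating that temperature locally. Decide beforehand how to score haze and single colonies.
4. Read the lowest concentration preventing visible growth. The type strain should give about 8 mg/L.
5. Divide each later MIC by the pretreatment MIC. Report reduced susceptibility if a rise of fourfold or more repeats independently.

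Sequence any shifted pair to confirm relatedness and inspect *ponA1*, although an intact gene does not exclude resistance. Tell her physician that the threshold is a working rule based on one laboratory strain background, and that the effect on outcomes is unknown.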